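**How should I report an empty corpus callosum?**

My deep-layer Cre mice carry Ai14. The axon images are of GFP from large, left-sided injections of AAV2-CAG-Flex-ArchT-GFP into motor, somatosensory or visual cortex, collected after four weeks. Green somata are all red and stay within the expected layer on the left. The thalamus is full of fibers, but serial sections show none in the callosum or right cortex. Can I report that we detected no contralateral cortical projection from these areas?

Yes, you can. An empty tract is misleading when the axon label comes only from a reporter cross. That relatively weak signal can show heavy bundles while missing isolated fibers, and its presence in both hemispheres disguises arriving branches.

Your axon images come from a strong, membrane-bound viral label delivered to one side, so that concern does not apply. Green branches would have stood out in the right cortex, and you looked there. Your injections were also large, covered several areas and labeled the intended cells. The fact that the mice carry Ai14 takes nothing away from this.

Go ahead with the ordinary description: "After large unilateral injections of Cre-dependent AAV into motor, somatosensory or visual cortex, we detected no GFP-labeled axons in the corpus callosum or contralateral cortex." Give the injection sizes, expression time and number of animals per area in your methods, and show an injection site beside its mirror region. That statement matches what you measured, and you need no further experiment to make it.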